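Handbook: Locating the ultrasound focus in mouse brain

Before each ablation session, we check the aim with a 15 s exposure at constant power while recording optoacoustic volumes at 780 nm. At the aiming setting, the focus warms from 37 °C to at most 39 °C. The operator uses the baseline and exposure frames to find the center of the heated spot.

Take the largest fractional signal rise as the focus.

1. Compute (S − B)/B from each voxel's signal S and baseline median B, to remove differences in resting brightness.
2. Average the final second of heating to reduce noise.
3. Mark the maximum. Coagulation can depress the central signal during ablation, but brief warming to 39 °C coagulates nothing, so gain still follows temperature.
4. Check that the signal returns to baseline, as reversible warming should. Reports of the ablation downturn are mixed, so test that separately before relying on it at higher power.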